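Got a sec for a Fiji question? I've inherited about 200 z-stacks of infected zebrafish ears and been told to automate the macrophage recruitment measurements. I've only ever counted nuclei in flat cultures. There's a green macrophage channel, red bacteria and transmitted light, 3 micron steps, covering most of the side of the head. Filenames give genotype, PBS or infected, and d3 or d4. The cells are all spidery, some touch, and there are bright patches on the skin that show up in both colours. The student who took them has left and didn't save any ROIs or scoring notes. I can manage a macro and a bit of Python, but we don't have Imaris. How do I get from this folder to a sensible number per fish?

I'd measure macrophage volume inside a standard region covering the ear and surrounding tissue. Macrophages enter the otic vesicle at three days old, but at four they tend to gather around it, so a tight outline could miss recruitment in your d4 fish. Spidery, touching cells are hard to split reliably, and volume doesn't require it. Fiji can do all of this.

1. Pick about 15 stacks spanning the groups for development. Import with Bio-Formats and check voxel sizes and whether acquisition settings match.

2. Have a macro show only transmitted light, with filenames hidden, while you centre a fixed-size oval on the otic vesicle and record its middle slice. Add a surrounding band with Make Band. There's no standard width, so fix it where macrophage signal in infected d4 wild types falls to PBS levels. Use a fixed depth that covers both regions, and save the ROIs. Allow a couple of hours for all 200, noting damaged or incompletely imaged ears for exclusion.

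3. Subtract background in both colours, with a rolling ball larger than a cell (try 25 microns, converted to pixels), then apply a one-pixel Gaussian blur.

4. Mask the skin patches, which are probably autofluorescent pigment cells. Don't discard everything that is both red and green, because that removes macrophages containing bacteria. Use their superficial position and their red/green ratio in PBS fish, or outline them manually if those fail.

5. Threshold green in the stack. Try Otsu or Triangle on your test set, then choose one fixed cutoff if settings match. Otherwise, use the same automatic method on each whole-stack histogram, checking that nearly empty ears don't become noise.

6. Remove specks with 3D Objects Counter, starting around 50 cubic microns. Sum the positive voxels within each region and multiply by voxel volume. Keep both values, using vesicle plus band at d4. The vesicle alone is fine at d3.

7. Batch it, saving one CSV row and a mask overlay per fish, and flip through every overlay.

Validate against blinded Cell Counter counts in about 20 fresh stacks, checking that the relationship holds across genotypes, since bigger or brighter cells also increase volume. If it doesn't, counting all 200 by hand is feasible.

Plot individual fish, keeping d3 and d4 separate, and test the genotype by infection interaction. Check that the result survives a slightly narrower or wider band. Ask the lab whether d3 and d4 mean age, as I've assumed, or days after infection.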